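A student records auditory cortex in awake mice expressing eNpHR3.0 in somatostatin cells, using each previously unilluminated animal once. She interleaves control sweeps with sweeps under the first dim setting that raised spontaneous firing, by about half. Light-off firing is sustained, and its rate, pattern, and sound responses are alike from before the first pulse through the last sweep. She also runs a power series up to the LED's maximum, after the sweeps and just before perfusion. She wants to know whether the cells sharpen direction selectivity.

**1. Does the power series undermine her comparison?**

No, it does not. Trouble arises when strong interneuron suppression precedes or accompanies the measurements. It can extinguish sensory responses and leave the network persistently bursty, so that illuminated and control trials both describe altered cortex. That risk has not been quantified, and labs disagree about the effects of bright light, which does not always silence strongly. You check for it by comparing light-off activity before and after exposure.

Her series came after all the sweeps, and no mouse was recorded again. It cannot have affected earlier spikes. Her working light raised firing within the usual 25–100% range, and her light-off records were steady. She can analyze the data as planned.

**2. How should she calculate the effect?**

For each unit, she averages firing to upward and downward sweeps separately for the two light conditions, using the same response windows. She subtracts each condition's own baseline, taken over the 200 ms before sound onset, so that extra spontaneous firing is not counted as a response. She sets negative values to zero and calls the upward and downward results U and D.

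She then calculates |U − D|/(U + D), which is undefined if both responses are zero. Finally, she compares the paired light-on and light-off values, accounting for units that share a mouse. Sweeps of roughly 5–40 octaves/s should be the most informative.

**3. What can she conclude?**

A reliable decrease under light supports a role for somatostatin cells in sharpening selectivity. She should inspect U and D to see whether the non-preferred response grew, and expect some selectivity to remain, possibly inherited from subcortical inputs. If the index does not change, she can report no detectable effect of partial suppression in stable cortex, although that does not exclude a contribution. In neither case does the final power series call for discarding or repeating sessions.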